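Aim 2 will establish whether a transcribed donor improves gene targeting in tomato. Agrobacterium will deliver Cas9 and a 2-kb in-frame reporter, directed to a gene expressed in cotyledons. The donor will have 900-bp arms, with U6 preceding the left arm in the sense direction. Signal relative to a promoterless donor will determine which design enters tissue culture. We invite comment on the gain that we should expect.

I wouldn't promise any gain. The aim asks about a whole strategy, yet lets one layout stand for it. An accessory sequence may work in one location and be idle in another, and a trial of the idle version can't reveal that the other exists.

In Nicotiana benthamiana, a forward U6 before the left arm can leave knock-in unchanged, although a reversed U6 beyond the right arm improves it roughly fourfold, even with an insert as long as yours. Nobody knows why, and the contrast rests on one locus. For tomato it is only a suspicion, but if it holds, you would get a ratio near one, understate what the promoter can do, and send the weaker donor into months of culture.

Please rewrite the aim around three matched donors: your two, and one carrying U6 outside the right arm, reading back towards the insert. Flank each complete module with guide sites, and put an intron in the reporter so that Agrobacterium can't contribute signal. Hold nuclease and guides constant, measure at two days, and normalise to the promoterless donor in three or more independent experiments. This should show whether either end helps at your target. Only after testing both should you consider another promoter class or settle for the basic donor.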